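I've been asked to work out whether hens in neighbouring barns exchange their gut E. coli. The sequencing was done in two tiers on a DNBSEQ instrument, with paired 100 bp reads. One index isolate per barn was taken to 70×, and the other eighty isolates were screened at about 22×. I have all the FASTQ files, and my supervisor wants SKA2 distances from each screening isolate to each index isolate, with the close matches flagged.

The deep index isolates won't protect me, because a SNP only counts if its site survives in both partners. At k=31, the screening tier has k-mer coverage of at most 22 × (100−31+1)/100, or about 15, before the Q20 filter takes its share. The default minimum count of 5 would then erase real sites, and my worst libraries could look like the best matches.

So the threshold has to come from the shallow tier. I'll run `ska cov` there at k=31 and look at where the true component overtakes the errors, using the histogram's dip if I need more sensitivity. That value, perhaps 3, goes into `ska build --min-count`.

Next I'll check `ska nk` against a genome of roughly 5 Mb. Low totals would suggest dropout, while high ones would suggest contamination or errors, which I should watch for in the deep isolates.

I don't know how well the usual recall expectations transfer to this instrument. I'll therefore review missing sites per pair, repeat at neighbouring counts, and map reads for unstable matches. Depths and threshold go in the final table.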